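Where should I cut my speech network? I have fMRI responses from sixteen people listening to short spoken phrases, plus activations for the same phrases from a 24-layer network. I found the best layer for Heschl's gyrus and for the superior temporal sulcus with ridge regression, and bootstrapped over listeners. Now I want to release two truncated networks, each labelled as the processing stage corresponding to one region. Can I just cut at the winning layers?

**Best answer:** A region's winning layer can replicate almost perfectly across listeners yet move when you change the scoring metric. Regression can downweight features the brain lacks, whereas representational similarity analysis (RSA) counts them against a layer. Your bootstrap cannot see this.

Before cutting, also pick layers by RSA, rank-correlating each layer's pairwise phrase dissimilarities with each region's. Across several networks, compare agreement between metrics with each metric's agreement between listener halves. If the former is much lower, more listeners probably won't help. Label a cut with a region's name alone only where both metrics agree. Otherwise, name the metric too.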